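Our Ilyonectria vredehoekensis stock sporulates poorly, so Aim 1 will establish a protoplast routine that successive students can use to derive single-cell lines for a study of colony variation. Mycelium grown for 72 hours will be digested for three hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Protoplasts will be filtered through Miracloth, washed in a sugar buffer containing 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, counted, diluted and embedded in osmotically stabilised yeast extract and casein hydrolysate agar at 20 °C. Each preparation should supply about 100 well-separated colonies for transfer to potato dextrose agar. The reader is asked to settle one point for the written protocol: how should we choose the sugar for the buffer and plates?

The sugar first has to keep wall-less cells intact, so we should match the solution they are released into. Our 0.7 M NaCl is about 1.3 osmol/kg. Sorbitol at 1 M gives roughly 1.1, and the Tris and calcium chloride add about 0.2, so the wash would be a close match. The plates lack those salts, so they need nearer 1.2 M. Mannitol would be at its solubility limit there, which makes it a nuisance in a shared routine.

Sucrose could provide the same support, but we also have to collect the cells. At 1 M its density is about 1.13 g/mL, against 1.06 for sorbitol. We don't know the density of these protoplasts, but vacuolate ones can float in strong sucrose and be discarded with the supernatant. That favours sorbitol for washing.

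Might this species regenerate much better on another sugar, enough to justify a screen? It might regenerate better, but we need only 100 colonies. Assuming a modest harvest of 100,000 protoplasts, 0.1% regeneration would do, whereas typical fungal values run from about one to tens of percent. Even a severalfold disadvantage would just mean plating more suspension. Poor sporulation gives us no reason to expect poor regeneration from young mycelium, and the yeast extract and casein hydrolysate will feed the cells whether or not they use sorbitol well.

That calculation counts colonies without asking where they came from. Miracloth can pass short hyphal fragments, and if regeneration were 1%, one viable fragment per hundred protoplasts would supply half our lines. That is a risk with any sugar, and a screen scored on colony number would not reveal it. For a study of variation, it matters more that every student uses the same medium than that we maximise recovery.

We should therefore simply specify sorbitol, at 1 M in the buffer and 1.2 M in the plates, without a comparison of sugars. We will plate tenfold dilutions to get well-separated colonies, alongside a water-lysed aliquot that should give almost none if they come from protoplasts. I am fairly confident this will supply the lines we need.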